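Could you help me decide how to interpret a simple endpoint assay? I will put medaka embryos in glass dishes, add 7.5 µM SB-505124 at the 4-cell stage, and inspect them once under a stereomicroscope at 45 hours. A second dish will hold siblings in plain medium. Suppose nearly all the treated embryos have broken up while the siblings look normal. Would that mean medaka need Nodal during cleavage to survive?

No, that result would not establish an early requirement for Nodal. Medaka can disintegrate when the inhibitor goes in before blastula, though the evidence is sparse and comes only from the Cab strain. Nobody knows why. Young embryos might be unusually sensitive, or there might be too much drug or solvent, and your two dishes cannot distinguish these possibilities.

Divide a small set of siblings among four dishes. Start one on 7.5 µM drug and one on matched solvent at four cells, then start the other pair at stage 11, the blastula stage. At 45 hours, record survival separately from somite loss, nervous system defects and cyclopia.

Deaths in solvent alone mean that you must fix the solvent or handling first. Deaths confined to the early drug dish call for a later start or a trial of lower doses, but still don't reveal a mechanism. If both drug dishes survive with the expected defects, either time is usable. Until you see that, run the assay from stage 11 and leave disintegrated embryos out of your Nodal phenotype count.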